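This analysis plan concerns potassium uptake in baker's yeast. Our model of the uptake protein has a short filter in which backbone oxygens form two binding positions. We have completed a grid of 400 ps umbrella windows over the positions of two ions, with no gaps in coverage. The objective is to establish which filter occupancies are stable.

Full coverage can conceal a lost minimum, because slowly turning side chains can reposition their ion-binding backbone without contacting potassium. Since this may not affect every protein, we will proceed as follows.

1. We will examine every filter residue's torsions in each window for infrequent or occupancy-linked flips.
2. For each rotamer implicated, we will repeat the grid under one dihedral restraint and solve WHAM separately, reporting that map as conditional.
3. We will calculate torsional free energies at each fixed occupancy, including empty, and verify that occupancies favour the rotamers that stabilize them.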